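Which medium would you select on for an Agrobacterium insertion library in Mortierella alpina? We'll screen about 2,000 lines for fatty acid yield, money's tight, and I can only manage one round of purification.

I would use uracil-free synthetic agar with a ura5 auxotroph and a ura5 T-DNA, the established, cheap system for M. alpina. Use 2% glucose, 0.17% yeast nitrogen base without amino acids or ammonium sulfate, 0.5% ammonium sulfate and uracil dropout mix, plus about 300 µg/ml cefotaxime to clear Agrobacterium. Leave out yeast extract, which supplies uracil.

Spend your one purification on single spores on the same medium, or hyphal tips for poor sporulators. Some lines may remain heterokaryotic, so maintain selection and repurify just your hits. New auxotrophs can survive selection, fed by the dropout mix or possibly neighbouring cells, so record biomass alongside yield and retest poorly growing hits with and without supplements.

If you only have a prototroph, first isolate and verify a ura5 mutant on about 1 mg/ml 5-FOA plus uracil. Alternatively, use carboxin at about 100 µg/ml with a resistant sdhB marker, after a kill curve. Avoid hygromycin, as this species is naturally quite resistant.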